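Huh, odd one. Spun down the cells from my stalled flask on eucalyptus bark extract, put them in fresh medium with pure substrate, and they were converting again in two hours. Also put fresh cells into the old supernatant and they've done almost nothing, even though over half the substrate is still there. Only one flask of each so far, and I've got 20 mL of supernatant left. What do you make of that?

That points to the liquid: the cells are still capable, but something in the supernatant stops them. With one flask each it's provisional, though the two results agree.

Measure the pH first, since drift is the easiest explanation to check and fix. If it's normal, my bet is an inhibitor: bark tannins and other phenolics, an accumulated product, or salt if you neutralized the extract. Stray acids all consume base, so check how much went in per mole of substrate. A depleted nutrient or cosubstrate comes next.

Your 20 mL will cover duplicate 1 mL tests with fresh cells in roomy, well shaken tubes. Compare untreated supernatant with portions that are pH corrected, diluted by half with fresh medium, supplemented with concentrated nutrients and cosubstrate, or treated with about 2% PVPP and spun clear. Include fresh medium, with and without product at the stalled concentration, which also checks that the fresh cells are active. If you added base, also try fresh medium with matching salt. Match substrate levels, remeasuring after PVPP because it can bind aromatics, and sample at zero, two and four hours. Freeze the rest.

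If pH correction or supplements work, buffer or feed the next run accordingly. Rescue by PVPP means pretreating the extract, while inhibition by added product calls for removing it as it forms, perhaps with a resin. If salt inhibits and your substrate is a phenolic acid, extracting into ethyl acetate near pH 5.5, then back into plain water, may leave stronger acids behind, but check recovery first. If only dilution helps, run with weaker extract for now.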